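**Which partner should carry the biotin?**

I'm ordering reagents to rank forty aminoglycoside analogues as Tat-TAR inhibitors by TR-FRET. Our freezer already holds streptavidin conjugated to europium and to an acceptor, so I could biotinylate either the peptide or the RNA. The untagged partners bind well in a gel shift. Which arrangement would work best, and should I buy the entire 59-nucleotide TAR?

Use N-terminally FLAG-tagged Tat peptide, europium anti-FLAG and a 5′-Cy5 hairpin of about 31 nucleotides. With this pair, biotin on either partner can give plenty of light that has little to do with bulge recognition, and swapping streptavidin from donor to acceptor does not cure it. Your best analogues could then appear inactive. Full-length TAR is also brighter but less dependent on its bulge.

Before ranking anything, mix 50 nM of each partner for 30 minutes, add 2.5 nM antibody, and read the 665/615 nm ratio half an hour later. Expect only around five to ten times background.

Then check that the signal disappears when it should. Bulge-deleted Cy5-RNA and tagged arginine-substituted peptide should each move it toward the no-peptide level. Unlabeled wild-type partners at tenfold excess should remove much of it, and unlabeled mutants should leave it alone. If they don't behave this way, revisit the tag or RNA length.

The evidence covers just one buffer, so your streptavidin stocks may be usable, but only if they pass these same checks.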